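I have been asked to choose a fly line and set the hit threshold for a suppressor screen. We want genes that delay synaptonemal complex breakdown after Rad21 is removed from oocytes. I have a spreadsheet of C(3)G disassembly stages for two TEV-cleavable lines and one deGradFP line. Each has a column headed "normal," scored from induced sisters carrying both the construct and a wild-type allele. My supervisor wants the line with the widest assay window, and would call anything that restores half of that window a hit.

Both decisions depend on the "normal" column, and Rad21 was being destroyed in those flies. One allele is enough when the structure is built entirely from stable protein. These sisters built in vulnerable subunits and then lost them, which can give roughly half the full phenotype. My windows could therefore be half their true width, and an apparent 50% rescue could really be about 25%. If the lines differ in this respect, I could also choose the wrong one.

I need a new baseline before I calculate anything.

1. I will recross each line so that engineered Rad21 is the sole source in the experimental females. A parent heterozygous for the effector will give me sisters of the same target genotype without it. These define normal timing.
2. I will retain induced engineered/+ females as a partial-loss group, with their own uninduced sisters.
3. I will express each effector in flies with only wild-type Rad21 to test toxicity, and score uninduced null/+ flies for dosage. Both should match the new baseline.
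4. I will verify normal assembly, stage chambers by equatorial size, and record when C(3)G is nucleoplasmic with only dots left on chromatin. Persistent centromeric patches do not count as intact complex.
5. I will score about 30 ovarioles per genotype and run Mann-Whitney tests against the matching uninduced groups, since differences may be less than a stage.
6. I will do this for both cleavage positions and for degradation. If heterozygotes also shift after degradation, poisonous fragments are an unlikely cause.
7. I will calculate each window as the mean uninduced stage minus the mean induced stage in sole-source females. The hit threshold is the induced mean plus half that window.

I cannot simply double the old windows. The evidence concerns transgenic Rad21 in one tissue, and results elsewhere are mixed, so step 2 has to tell me how large the error is here.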